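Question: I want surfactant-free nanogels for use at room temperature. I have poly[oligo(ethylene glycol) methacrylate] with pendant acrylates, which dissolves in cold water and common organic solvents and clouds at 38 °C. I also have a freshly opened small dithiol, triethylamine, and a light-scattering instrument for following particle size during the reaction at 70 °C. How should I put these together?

Best answer: People usually blame oxidised thiol for trouble, but a fresh bottle makes that unlikely. I'm more concerned that you'll be watching an early stage of a process with a later requirement. Early stages can look perfect while the finish fails. In fly testes, the actin cones that separate sperm can travel normally without wrapping each sperm in membrane.

Your particles can similarly form without bonding, so hot size may credit a failed recipe. Heating everything in water can give nicely small aggregates that dissolve on cooling, probably because the reagents stay outside them.

Instead, combine polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic amine in THF. Drip it promptly into three volumes of vigorously stirred deionized water at 70 °C, vented in a hood, and hold for two hours. Accept the batch if the particles swell on cooling and shrink on reheating.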